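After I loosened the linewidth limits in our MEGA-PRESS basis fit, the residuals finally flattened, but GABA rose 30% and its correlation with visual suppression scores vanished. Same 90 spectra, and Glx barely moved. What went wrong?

Most likely, the GABA component has broadened to absorb both the co-edited macromolecule signal at 3.0 ppm and a feature of uncertain origin at 3.2 ppm. Macromolecules make up roughly half the edited peak, so if your model doesn't account for them, freeing the width flattens the residual and inflates GABA while barely touching Glx. Taking in the 3.2 ppm signal can then obscure real differences between people. The old fit may be better despite its residuals, though the correlation alone doesn't validate it.

Overlay the data, GABA components and baselines from both fits, for the group mean and the ten spectra that changed most, then plot the change in GABA against fitted GABA width and NAA width for all 90. That should help separate three possibilities:

1. GABA is absorbing those signals. Its width will have grown well beyond NAA's, most where the estimate rose most. Tie it to the other metabolite widths, add a 3.0 ppm macromolecule Gaussian (two protons and about 14 Hz wide is a usual start at 3 T), and report the sum as GABA+, since the split is unreliable. Keep the baseline stiff and check that neither component spreads over 3.2 ppm. If you already have that Gaussian, see whether it fell as GABA rose, and constrain it to the 0.9 ppm macromolecule peak.

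2. GABA is trading against the baseline or subtraction artefacts. Look for a baseline that now dips under the peak, or a choline subtraction residual at 3.2 ppm. Stiffen the baseline (try knots about 0.55 ppm apart) for the former, and realign the subspectra for the latter, though a hump may remain.

3. The original correlation partly reflected data quality. Tight limits can underestimate GABA in broad spectra, and restless participants may also perform differently. Check whether the old fits hit the limit and whether the correlation survives adjustment for NAA width and drift. If it doesn't, allow a wider shared linewidth and treat the original finding as doubtful.

Also bootstrap the difference between the two correlations. With 90 people, each is uncertain by about 0.2 either way, so losing significance may mean little.

Choose the final model with the suppression scores hidden, using what the components cover and agreement between odd and even averages, rather than residual size. Grey matter contains more GABA than white, so also rank-correlate each model's water-referenced values, without tissue correction, with grey matter fraction. Distrust a clearly weaker model, though this is only a rough check and needs a spread of tissue fractions. If the fit remains unstable, fall back on a simple GABA+ peak fit in Gannet, and report the suppression correlation under every model you tried.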